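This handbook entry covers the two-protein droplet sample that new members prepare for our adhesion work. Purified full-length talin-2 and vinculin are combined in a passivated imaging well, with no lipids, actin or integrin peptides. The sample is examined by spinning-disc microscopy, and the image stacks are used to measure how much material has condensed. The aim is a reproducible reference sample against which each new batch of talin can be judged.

1. **Select full-length human vinculin N773A/E775A/K944Q/R945Q/K1061Q.** This choice matters most. Both proteins are autoinhibited, and vinculin must open enough to engage closed talin. The familiar N773A/E775A mutant weakens only one of two head–tail contacts and gives essentially no droplets, so it would make good talin look bad. The three tail substitutions disrupt the other contact. Express the protein in bacteria with a C-terminal SNAP–His tag for labelling.

2. **Never replace it with D1.** That fragment binds talin but produces no droplets, probably because it leaves the dimers unconnected.

3. **Use talin-2 with an intact dimerisation domain.** Talin-1 makes smaller droplets and talin-2 E1772A increases condensation, so neither is an equivalent reference.

4. **Premix the stocks, then dilute.** Use 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), plus an oxygen scavenger. Allow for stock salt, because condensation is sensitive to it. A 300 mM stock making up a tenth of the volume contributes 30 mM.

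5. **Titrate both proteins together.** Begin with 1 to 6 µM of each, treating this range as a guess. Image after one hour at room temperature and select the working concentration by total droplet volume.

6. **Confirm liquid behaviour.** Droplets should be spherical, fuse and recover from photobleaching. Match sample ages, because recovery slows during maturation.

7. **Test specificity.** Adding A50I to the fivefold mutant blocks talin binding and should abolish droplets. Wild-type vinculin should fail too, and deleting talin's dimerisation domain should strongly suppress condensation.

8. **If wells are empty, verify all five substitutions first.** Check the construct before raising the crowder concentration.

9. **Reassess before changing systems.** The two-contact requirement comes from low-salt, crowded conditions and may differ in other buffers or cells. Take care with membranes, because the altered tail residues are implicated in lipid binding.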